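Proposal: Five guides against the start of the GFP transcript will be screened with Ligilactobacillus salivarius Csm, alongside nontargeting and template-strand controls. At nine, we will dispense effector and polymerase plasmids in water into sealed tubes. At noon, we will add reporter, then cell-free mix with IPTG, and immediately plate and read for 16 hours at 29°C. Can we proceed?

Review: On paper, the effector precedes its target by three hours, and an order of addition can decide whether an assay sees anything. Although expressing Cascade in advance improves its repression, doing so with Csm can make an active complex appear inert. Whatever the undiscovered reason, that requires a reaction to be under way before the reporter arrives.

Your morning tubes hold only DNA and water. They have no polymerase enzyme, no ribosomes and no extract to grow old. Expression begins at noon with every plasmid present, so this is already the simultaneous format that Csm screens call for. Your guides also avoid depending on late sites, where activity may be missed.

Proceed on this timetable, with the usual final concentrations of 1 nM effector plasmid and 0.5 nM reporter, and compare endpoints with the nontargeting control.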